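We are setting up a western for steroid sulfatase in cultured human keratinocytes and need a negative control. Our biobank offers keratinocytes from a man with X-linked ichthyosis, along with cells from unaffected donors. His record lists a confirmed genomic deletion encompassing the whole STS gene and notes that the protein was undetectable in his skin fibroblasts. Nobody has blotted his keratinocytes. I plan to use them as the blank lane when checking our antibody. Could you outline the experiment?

His keratinocytes are a suitable negative control, and you should predict no specific band.

A blank from one cell type becomes unreliable in another when the allele only weakens a splice site. The coding exons are then still present, and some transcripts may be spliced into a form that yields protein. Such cells need testing beside a validated deletion before anyone calls them negative. Your donor's only copy of STS is deleted altogether, so his keratinocytes have no transcript to splice. The ordinary procedure is all you need.

1. Check the vial identities against the biobank records, as you would for any incoming cells.
2. Grow his keratinocytes and those of an unaffected donor in the same medium to similar confluence, so that their state of differentiation is comparable.
3. Wash the cultures and lyse them in the same denaturing buffer. Steroid sulfatase is a membrane protein, so make sure that the material is well solubilized.
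4. Measure protein with an assay compatible with your buffer, and load equal amounts on one gel beside a size marker.
5. Transfer, and use a total-protein stain to confirm that both lanes are evenly loaded. An empty lane is informative only if the sample reached the membrane.
6. Block and probe at the supplier's recommended dilution, then collect short and long exposures.
7. Look for a band of the expected size in the unaffected donor that is missing from the patient. That pattern supports the antibody's specificity.

Treat bands shared by both samples as nonspecific. If one overlaps the expected position, adjust the blocking and dilution or try another antibody. If neither sample gives a band, troubleshoot extraction and detection using the unaffected cells. Once you have a clean result, keep aliquots of the patient lysate as your routine blank.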